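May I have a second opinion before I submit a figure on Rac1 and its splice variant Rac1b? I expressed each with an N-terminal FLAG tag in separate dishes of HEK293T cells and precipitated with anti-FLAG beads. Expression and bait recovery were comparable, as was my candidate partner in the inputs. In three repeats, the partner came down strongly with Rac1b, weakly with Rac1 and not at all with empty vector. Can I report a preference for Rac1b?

Yes, you can. Isoform assignments become doubtful when capture relies on an antibody against one form, which may also precipitate its relative from native lysate. That calls for probing the relative and repeating the IP in a bait knockout. Your beads recognize FLAG, and each lysate contains only one tagged isoform, so the antibody never has to tell them apart. Go ahead and show the inputs and empty-vector lane, and divide partner signal by recovered bait for each repeat. Report preferential association with Rac1b under these expression conditions, without claiming direct binding.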